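An addition can look useless when the preparation already furnishes its equivalent. A chemical that releases nitric oxide shifts the voltage of isolated snail neurons, yet barely affects them within their ganglion. The tissue makes nitric oxide itself, probably enough to saturate the response, and blocking that production restores the chemical's effect. In any field, a flat comparison may mean that the control was treated too.

Consider a case from sensor design.

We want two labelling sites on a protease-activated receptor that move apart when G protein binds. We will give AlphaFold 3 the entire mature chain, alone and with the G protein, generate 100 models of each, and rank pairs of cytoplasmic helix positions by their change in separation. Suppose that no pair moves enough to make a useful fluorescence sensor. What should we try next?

The ranking assumes that leaving out the partner leaves its site vacant. If something else in the input can fill that site, both conditions will be occupied and their difference will shrink.

Here the G protein corresponds to the added chemical, and the receptor's disordered C-terminal tail to the ganglion's own supply. AlphaFold 3 can insert that tail into the effector cavity, which is expected to favour open helices. Good labelling sites could then be discarded as immobile.

A neuron can recover once its supply is blocked, but a finished model cannot relax when its tail is erased. The tail must come out of the input, however low its confidence. Cut just after helix 8, guided by related structures and the fall in the confidence score, pLDDT. Predict both conditions again, confirm that helix 8 folds, and rank the same pairs before seeking others. Treat any newly separating pairs as candidates to test at the bench.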